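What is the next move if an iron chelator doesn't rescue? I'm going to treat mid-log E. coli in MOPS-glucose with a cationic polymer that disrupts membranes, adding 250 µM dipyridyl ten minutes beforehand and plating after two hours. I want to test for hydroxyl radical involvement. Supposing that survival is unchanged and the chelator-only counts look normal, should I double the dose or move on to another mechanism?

Best answer: Both moves presume that you know what the inhibitor did inside the treated cells. Moving on assumes it worked, and doubling assumes it worked too weakly. Yet an agent added on top of another injury may push in an unexpected direction, and an endpoint as remote as survival won't tell you so. You could abandon a real mechanism of your polymer, or just add damage.

Dipyridyl doses that kill nothing alone can increase the radical signal, DNA breaks and killing from a membrane-active compound, and more chelator can make matters worse. Nobody knows how common that is, and other labs see protection with agents such as colistin, so measure it.

Repeat with polymer and solvent at 0, 250 and 500 µM, in three independent cultures. Alongside plating, read hydroxyphenyl fluorescein by flow cytometry, with dye-free controls. Continued killing with a baseline signal means radicals are probably dispensable. Cross-check without chelator in oxygen-purged medium, inoculated from anaerobic starters. Until then, report only that dipyridyl did not alter killing, that suppression was unverified, and that the role of radicals is unresolved.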